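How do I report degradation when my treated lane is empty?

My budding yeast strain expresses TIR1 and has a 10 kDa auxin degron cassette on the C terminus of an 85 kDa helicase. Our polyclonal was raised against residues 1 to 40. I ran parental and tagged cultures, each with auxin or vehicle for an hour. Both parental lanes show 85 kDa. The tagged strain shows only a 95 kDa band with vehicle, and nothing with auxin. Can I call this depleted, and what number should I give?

Yes, you can call it depleted, and the number will be a lower bound.

An empty lane is suspect when the antibody was raised against the end that carries the tag. Fusion can remove an epitope that depends on the free terminus, so the protein disappears from the blot while remaining in the cell. Your antibody binds the N terminus, far from the cassette, and your vehicle lane shows the fusion at the expected mass. That problem does not apply, and ordinary quantification with your present antibody is appropriate.

1. Prepare the same four samples from independent cultures, extracting them all in the same way. The parental pair shows whether auxin itself affects the helicase.
2. On each gel, include twofold dilutions of the tagged vehicle extract, continuing until the band disappears. These give you the linear range and the detection limit for the fusion.
3. Image without saturation, subtract local background, and normalise the experimental bands to total protein in their lanes.
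4. Wherever the remaining band is measurable, calculate depletion as 1 − (auxin signal / vehicle signal), taking both values from the tagged strain.
5. Where the auxin lane is empty, use the faintest reliably detected dilution as your bound. For example, if you can see one sixteenth of the vehicle load but nothing in a full load of treated extract, depletion exceeds roughly 90%. Do not enter zero and report 100%.
6. Look over the whole lane for smaller products. Cleavage can separate part of a protein from its degron, and your antibody would reveal a surviving N-terminal piece. The absence of an 85 kDa band already indicates that there is no detectable untagged helicase.

In the legend, state the treatment time, the region the antibody recognises, and the detection limit behind your figure.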